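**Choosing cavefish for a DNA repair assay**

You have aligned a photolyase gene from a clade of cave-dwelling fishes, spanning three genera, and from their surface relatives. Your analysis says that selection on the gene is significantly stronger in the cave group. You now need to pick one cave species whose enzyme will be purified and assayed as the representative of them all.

First check that one species can represent the group. RELAX gives all test branches a single selection intensity, K, so one genus can produce overall intensification (K > 1) while another is significantly relaxed (K < 1).

Run each genus, internal branches included, against the same explicitly labelled surface reference, leaving the other cave genera unlabelled. Correct for multiple tests and compare the K estimates. If the directions agree, the pooled result can guide your choice. If they conflict, assay a species from each side and report the genera individually.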